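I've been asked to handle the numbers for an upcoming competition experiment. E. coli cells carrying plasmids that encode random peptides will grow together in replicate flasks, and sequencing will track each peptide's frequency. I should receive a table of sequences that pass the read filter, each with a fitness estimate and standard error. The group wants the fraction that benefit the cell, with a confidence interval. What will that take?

First I need the right denominator. Dividing by rows would assume independent draws, but these libraries can contain near-identical relatives that survive filtering and appear in every flask. One family can fill about a fifth of the table. If its members share a fitness, I'd be counting one observation many times and getting too narrow an interval. So I'll cluster by residue mismatches before estimating anything, and keep each family's member with the smallest standard error. I'll report both totals, then calculate the fraction and interval from significantly rising representatives out of all families.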